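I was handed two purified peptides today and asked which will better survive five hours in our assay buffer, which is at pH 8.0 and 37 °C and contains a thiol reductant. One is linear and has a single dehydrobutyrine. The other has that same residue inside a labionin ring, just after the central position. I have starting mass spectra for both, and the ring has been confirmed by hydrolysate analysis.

My instinct says the quaternary carbon protects the cyclic peptide, but that could reverse the true order. Labionin can make the neighboring dehydrobutyrine far more electrophilic, probably by bending it toward the product's geometry. I should therefore expect to lose perhaps most of the cyclic form to thiol addition and little of the linear one. With support from just one scaffold, this needs checking. I will incubate each at 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris at the assay pH and temperature, then compare the +78.01 Da fractions after one and five hours.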